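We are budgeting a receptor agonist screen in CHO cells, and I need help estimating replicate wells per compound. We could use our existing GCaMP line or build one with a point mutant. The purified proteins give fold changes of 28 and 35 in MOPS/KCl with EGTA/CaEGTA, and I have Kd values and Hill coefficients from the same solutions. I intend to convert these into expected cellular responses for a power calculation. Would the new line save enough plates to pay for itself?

Your plate estimate depends on the relative response of the sensors, and that is still unknown. Cytosol contains around 0.5–1 mM free magnesium, which your solutions omit. Millimolar Mg²⁺ can increase calcium-free GCaMP fluorescence severalfold with no increase at saturation, and a point mutant may be affected far more or far less than its parent. Your 25% advantage could become much larger or disappear. At fixed noise, required replication scales roughly with the inverse square of the effect, so a twofold error in response becomes about a fourfold error in wells.

1. Start with the measurement that matters most. Read equal concentrations of both proteins with no calcium and with saturating calcium, each in the absence and presence of 1 mM free Mg²⁺. Account for chelation, use cytosolic pH, and bracket the result with 0.5 and 2 mM.

2. Carry forward R = Fsaturated/Fcalcium-free from the magnesium condition. Calculate M as the baseline with magnesium over the baseline without it. A pure baseline effect reduces R by exactly that factor.

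3. Replace your Kd and Hill coefficient n with values measured in magnesium, which can compete with calcium. Do likewise for kinetics if read timing matters.

4. At resting calcium c, estimate activation as θ = cⁿ/(Kdⁿ + cⁿ). The largest available ΔF/F₀ is R/[1 + (R − 1)θ] − 1. Use this chiefly to compare the sensors, since cellular responses can fall to half of R − 1 or below.

5. Compare fluorescence at saturation too. A dimmer mutant could lose its advantage to reader noise.

6. Transiently express both in CHO cells, and apply ionomycin and a reference agonist. Flat peaks or non-exponential recovery may mean saturation is distorting the comparison.

Base the budget on that pilot's agonist responses and well-to-well variance. Support for the magnesium effect is limited to a few close relatives, and an advantage in one cell type may not carry into another.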